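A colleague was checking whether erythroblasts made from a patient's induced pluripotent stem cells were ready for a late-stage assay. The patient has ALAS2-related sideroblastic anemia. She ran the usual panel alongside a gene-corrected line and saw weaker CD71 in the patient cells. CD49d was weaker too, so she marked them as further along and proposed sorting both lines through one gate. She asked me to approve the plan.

I would hold off. Heme deficiency with iron loading can depress both markers in less mature cells, so CD49d is no second witness, and one gate could capture different stages. The supporting evidence is narrow, and she should test it in her lines. She should rank them on blinded May-Grünwald-Giemsa cytospins, judging nuclear condensation and size, then restage after differentiation with 1 mM 5-aminolevulinic acid. More heme and later forms would support impaired maturation. In place of sorting, she should harvest corrected cells earlier, when their morphology is no further advanced than the patient cells'.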